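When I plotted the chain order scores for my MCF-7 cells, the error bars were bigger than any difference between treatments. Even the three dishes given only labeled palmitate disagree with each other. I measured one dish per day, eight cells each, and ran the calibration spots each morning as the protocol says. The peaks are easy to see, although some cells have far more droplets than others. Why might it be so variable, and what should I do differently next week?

The likeliest cause is day-to-day measurement variation, especially from the calibration. With one dish per day, any change in the spots, room temperature or instrument looks like a difference between dishes. Spots rich in free palmitic acid can crystallize unevenly, so a different laser position each morning can shift the whole day's scores.

You can test this with the data you have. Overlay the morning calibration spectra, then rescore every cell against one averaged calibration. If the three palmitate dishes converge, keep that fixed calibration and use the morning spots only as a check. If your spots are palmitic/oleic acid mixtures that vary with position or miss your droplets' band shape, try mixtures of the phospholipids DPPC-d62 and DOPC and recheck the overlay, since they mix more evenly and can match ordered droplets better. If peaks in both spots and cells shift together, correct the wavenumber axis and check silicon at 520.7 cm⁻¹ daily.

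The next candidate is real variation between cells, for which eight is a small sample. Plot each cell's score by dish and against droplet count. Tight clusters that sit apart indicate a day or dish effect, whereas wide, overlapping clouds call for more cells. A trend with droplet count means that your choice of cells matters. If the dishes still differ in their raw band shapes, look at palmitate delivery, confluence and time in storage.

Next week, measure one dish of every treatment in each session, in random order with the labels hidden, and repeat on three days with independent cultures. Aim for 15 to 20 cells per dish at preset positions, with three to five droplets each. If time is short, drop treatments to keep each session complete. Use the same seeding density, treatment time and batch of palmitate-BSA, checking that it isn't cloudy. Keep laser power and temperature constant, and read each calibration spot at five positions.

Average droplets by cell and cells by dish, then compare each treatment with that day's palmitate-only dish. Include labeled palmitate plus equimolar oleate as a positive control, which should lower order. If that separates consistently and your treatments don't, their effects are probably small. If it doesn't, compare raw peak widths to see whether the score is hiding the difference.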